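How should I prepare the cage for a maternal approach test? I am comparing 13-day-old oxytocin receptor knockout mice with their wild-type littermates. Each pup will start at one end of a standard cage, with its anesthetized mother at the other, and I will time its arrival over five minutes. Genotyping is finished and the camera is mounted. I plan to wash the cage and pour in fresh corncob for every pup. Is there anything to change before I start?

The detail that matters is the fresh corncob. With nothing familiar underfoot, most pups this age may freeze, even with their mother nearby. Both genotypes would then time out, hiding any difference in attachment.

Mix 30 cc of soiled bedding from the litter's own cage with 100 cc of clean corncob, and spread it evenly so no patch attracts the pup. After each wash, lay a new portion. This ratio is only a working starting point, so first check that most untreated pups from several litters move off and reach the mother.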